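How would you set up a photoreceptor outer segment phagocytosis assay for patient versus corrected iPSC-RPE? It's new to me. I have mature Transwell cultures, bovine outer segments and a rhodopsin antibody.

I'd run a pulse-chase with a rhodopsin western blot, which distinguishes poor uptake from slow degradation. Use age-matched inserts with similar transepithelial resistance, ideally from three differentiations per line.

Feed about ten outer segments per cell apically for two hours at 37°C. Keep serum identical between lines, or, if serum-free, add MFG-E8 and protein S at roughly 2 µg/ml each to support binding and engulfment. Wash five times with PBS containing calcium and magnesium, then harvest immediately and after 4 and 24 hours in fresh medium.

At each point, lyse one insert in RIPA with protease inhibitors for total rhodopsin. Treat its partner with 2 mM EDTA in calcium-free PBS for ten minutes first, to strip bound segments and reveal the internal fraction. Include unfed cells and an outer segment input lane, and normalise to total protein. Don't boil the samples, because rhodopsin aggregates.

Check your antibody's epitope, as C-terminal ones such as 1D4 disappear early in digestion, while N-terminal ones such as 4D2 persist longer.

If inserts are scarce or patchy, use confocal imaging instead, staining rhodopsin before and after permeabilisation with different fluorophores to separate outside from inside. Either way, pilot the timing on corrected cells first.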